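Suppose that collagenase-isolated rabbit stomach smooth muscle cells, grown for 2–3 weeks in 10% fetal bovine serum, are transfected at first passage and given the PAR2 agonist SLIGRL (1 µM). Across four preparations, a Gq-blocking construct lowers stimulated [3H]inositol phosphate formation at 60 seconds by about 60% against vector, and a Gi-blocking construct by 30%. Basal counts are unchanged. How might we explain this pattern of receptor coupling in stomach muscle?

The straightforward reading is that PAR2 activates phospholipase C through both Gq and Gi, with Gq carrying the larger share. In gut smooth muscle, Gαq stimulates PLC-β1, while the βγ subunits released from Gi stimulate PLC-β3. Blocking either route should therefore remove only part of the response. Unchanged basal counts argue against the constructs simply impairing labelling or harming the cells.

We might wonder about the weeks in serum, during which smooth muscle cells become less contractile and can change their receptor levels. To overturn the interpretation, however, culture would have to create a coupling that the original muscle lacks. Altered receptor numbers would mainly change the size of the response, and each construct is compared with vector-treated cells of the same age and history. These are also first-passage cells, both phospholipase pathways are normal equipment of gut muscle, and PAR2 can engage both G protein families in other cell types. Culture could shift the balance somewhat, but there is little reason to think it invented either route.

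The dual-coupling explanation holds. PAR2 drives early phosphoinositide hydrolysis in these stomach muscle cells mainly through Gq, with a smaller contribution from Gi, most likely through βγ. The two reductions sum to about 90%, consistent with these routes accounting for most of the response, although 60% and 30% are approximate shares because transfection and blockade are rarely complete.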